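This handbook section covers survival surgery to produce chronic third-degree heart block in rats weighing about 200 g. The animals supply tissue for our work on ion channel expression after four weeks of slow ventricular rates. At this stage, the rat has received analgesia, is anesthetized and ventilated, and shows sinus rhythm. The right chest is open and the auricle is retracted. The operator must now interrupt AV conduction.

1. Select a polished, blunt 0.8 mm electrode. A 2 mm tip usually catches the aorta, causing lethal hemorrhage.
2. Set it on the muscle between the fat pad and aorta, avoiding the vessel. Never insert it, because energized needles stick and tear the heart, and surface contact suffices.
3. Coagulate at 20 W for 5 seconds to injure the node. Repeat once if conduction persists after a minute.
4. Check survival and four-week block across your whole first batch, because other laboratories report mixed outcomes.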